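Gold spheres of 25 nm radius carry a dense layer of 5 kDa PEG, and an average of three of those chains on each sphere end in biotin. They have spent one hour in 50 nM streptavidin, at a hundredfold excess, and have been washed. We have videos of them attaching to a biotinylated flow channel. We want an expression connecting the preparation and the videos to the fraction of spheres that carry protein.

The tethers are no longer than their neighbours, so biotin is mostly submerged and k may fall to roughly 10²–10³ M⁻¹s⁻¹. Excess protein merely holds its concentration C constant. Site occupancy obeys df/dt = kC(1 − f), giving f = 1 − exp(−kCt), here 0.02–0.16. Poisson statistics leave exp(−3f), about 60–95%, empty.

Raise k by shortening the background to 3 kDa, and saturate that preparation as a reference. Assuming capture is proportional to protein count, which requires rates well below the transport limit, equally concentrated samples give m ≤ 3 × (rate/reference rate). The loaded fraction is 1 − exp(−m).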